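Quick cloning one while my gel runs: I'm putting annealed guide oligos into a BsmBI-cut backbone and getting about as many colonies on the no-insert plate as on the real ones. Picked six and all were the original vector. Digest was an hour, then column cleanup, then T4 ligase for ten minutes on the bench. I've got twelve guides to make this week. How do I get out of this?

Your background is most likely uncut or singly cut vector. A column keeps both, along with any large stuffer, which can ligate straight back in. I'd make one good batch of gel-purified backbone and use it for all twelve guides.

Check the enzyme first, because BsmBI needs 55 °C, whereas its isoschizomer Esp3I works at 37 °C and needs DTT in some buffers. Digest 3 to 5 µg with about 30 units of fresh enzyme in 100 µL for two to three hours, then run it beside uncut plasmid. With lentiCRISPRv2 or lentiGuide, you should see a stuffer of roughly 2 kb drop out. Cut out only the backbone band. If your stuffer is too small to see, dephosphorylate the vector to stop singly cut molecules reclosing, and phosphorylate the oligos with T4 PNK, or nothing will ligate.

Ligate 50 ng of backbone with 1 µL of a 1:200 dilution of 10 µM annealed duplex for 30 to 60 minutes at room temperature. Transform Stbl3 or NEB Stable if it's lentiviral. Include no-insert controls with and without ligase, since colonies without ligase mean uncut plasmid, while extra colonies with ligase mean religation. If the background disappears but the guide plates are empty too, check the oligo overhangs against your map and use fresh ligase buffer.

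If you'd rather skip the gel, use Golden Gate, which keeps recutting the parental vector. Combine 50 to 100 ng of uncut plasmid, 1 µL of diluted duplex and 0.5 to 1 µL each of Esp3I and T4 ligase in 20 µL of ligase buffer. Run 25 cycles of five minutes at 37 °C and five at 16 °C, then digest with extra Esp3I for 30 minutes. Check that no guide contains a BsmBI site.

Once the guide plates beat the control about tenfold, sequencing two colonies each with a U6 primer is usually enough.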